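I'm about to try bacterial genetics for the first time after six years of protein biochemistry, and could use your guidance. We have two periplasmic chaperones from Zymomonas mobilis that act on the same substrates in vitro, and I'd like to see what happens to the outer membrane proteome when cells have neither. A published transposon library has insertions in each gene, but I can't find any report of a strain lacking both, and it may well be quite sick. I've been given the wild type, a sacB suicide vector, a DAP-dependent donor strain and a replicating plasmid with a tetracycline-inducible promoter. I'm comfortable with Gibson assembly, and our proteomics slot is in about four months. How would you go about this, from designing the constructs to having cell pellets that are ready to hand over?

I'd make clean deletions and try the double directly, since unreported needn't mean lethal. Assemble in-frame deletions with 1 kb flanks, conjugate with DAP, select without it, then counterselect on sucrose. Test sucrose killing early, because Zymomonas has its own levansucrase.

Make both singles, then delete the second gene in each, keeping tiny, late colonies. Confirm with internal PCR and sequencing, as wild-type copies can linger.

Meanwhile, clone one chaperone into the inducible plasmid. If about 100 resolved colonies are all wild type, delete with that copy induced. Counterselection can miss viable mutants, so then try curing the plasmid by passaging without antibiotic or inducer. Sequence genomes before and after curing against wild type, and test any extra mutation. Resort to depletion only if the plasmid won't go, or cured clones are very sick or need suppressors.

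By month three, grow four replicates of wild type, singles and double in rich medium at 30 °C, without antibiotic or inducer. Harvest 50 mL at mid-log, wash cold and freeze at −80 °C.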